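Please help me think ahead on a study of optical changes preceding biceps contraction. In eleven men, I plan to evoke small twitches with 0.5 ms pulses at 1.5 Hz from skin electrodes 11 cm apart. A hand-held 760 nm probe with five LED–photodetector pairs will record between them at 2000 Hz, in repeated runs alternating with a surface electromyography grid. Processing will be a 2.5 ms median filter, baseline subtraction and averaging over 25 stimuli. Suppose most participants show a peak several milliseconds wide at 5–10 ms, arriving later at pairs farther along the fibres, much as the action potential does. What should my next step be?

Estimate the optical peak's propagation speed and compare it with the electromyographic conduction velocity in each participant. Plot peak latency against distance along the fibres and take the inverse slope. Roughly 3–5 m/s, or 2–3 ms per centimetre, would fit a muscle action potential.

Stimulus pickup is the natural worry with such an early signal, but it would reach all five pairs essentially together, and any amplifier recovery would not be expected to lag progressively along the fibres. Your short median filter cannot create that progression either. A travelling peak, well after a 0.5 ms pulse, points to the muscle, and matching velocities would tie it closely to fibre excitation.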